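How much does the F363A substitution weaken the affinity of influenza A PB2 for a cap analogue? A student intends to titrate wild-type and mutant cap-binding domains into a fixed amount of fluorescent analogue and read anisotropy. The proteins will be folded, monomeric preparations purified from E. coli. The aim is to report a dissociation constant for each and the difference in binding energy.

Begin with what can generate the signal. Inside 293T cells, an F363A polymerase can assemble properly and still lose most of its association with host RNA polymerase II (Pol II), so cellular readouts call for a Pol II blot. These wells contain only a folded domain, ligand and buffer. There is no Pol II to lose, and anisotropy reports binding directly.

Let P be total protein, L total ligand and C their complex. Mass action gives Kd = (P − C)(L − C)/C. Solving for the bound fraction of ligand gives:

f = [P + L + Kd − √((P + L + Kd)² − 4PL)] / (2L).

If binding leaves brightness unchanged, anisotropy is the weighted average of the two states:

r = r_free + f(r_bound − r_free).

Fitting r against P yields Kd, or a lower bound if binding is too weak to approach saturation. The energetic cost is then ΔΔG = RT ln(Kd_mutant/Kd_wild-type).

The student should run the titrations as planned and attribute the affinity difference to the substitution.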